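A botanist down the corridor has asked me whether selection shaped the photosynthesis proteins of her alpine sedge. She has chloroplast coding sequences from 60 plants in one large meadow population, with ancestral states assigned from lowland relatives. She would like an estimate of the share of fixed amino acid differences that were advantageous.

What catches my eye is that chloroplast genes usually travel together, with effectively no recombination. One sweep can therefore fix slightly harmful changes throughout the molecule. Variants approaching fixation record this weakened constraint, and my habitual 15–75% window would discard them, probably overstating her share if such changes abound.

The share is [kA − kS × R]/kA, with kA and kS the non-synonymous and synonymous fixations, and R = non-synonymous polymorphisms/(synonymous polymorphisms + 1).

I need three derived-frequency bins: rare (under 15%), middle (15–75%) and common (higher but unfixed). Within each, WA and WS average i times the non-synonymous or synonymous variant count in i plants, counting zeros. Resampling whole sequences gives intervals for D1 = R(rare) − R(middle), D2 = WA(middle) − WA(common), and D3 = 2WA(common) − WA(middle) − WS(common) × R(all).

If D2 is strongly negative and D3 is not positive, background selection may depress either window's estimate, so I will consider asymptotic extrapolation. Otherwise, convincingly positive D1 and a positive middle-bin estimate tell me to pool middle and common variants. With D1 around zero, D2 negative and D3 positive, clonal interference favours the middle bin alone.

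She will get both versions with counts. These rules rest on constant-size simulations, so I must ask about bottlenecks.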